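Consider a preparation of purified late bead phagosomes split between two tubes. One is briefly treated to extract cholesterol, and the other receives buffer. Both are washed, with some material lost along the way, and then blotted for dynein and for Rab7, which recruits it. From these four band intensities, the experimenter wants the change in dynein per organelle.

In the linear range, band intensity is proportional to organelle number times protein per organelle. Dividing dynein by Rab7 cancels number, and dividing by control leaves:

Normalized signal = dynein fraction retained / Rab7 fraction retained.

Extraction roughly halves Rab7, like flotillin, while dynein stays, giving 1/0.5 = 2 without any gain. Therefore, cancel number directly by dividing each band by beads loaded, obtained from calibrated optical density at 600 nm. Clustering never enters this equation, so dynein can disperse and transport fail at constant signal. Reports vary, so check both fractions yourself.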